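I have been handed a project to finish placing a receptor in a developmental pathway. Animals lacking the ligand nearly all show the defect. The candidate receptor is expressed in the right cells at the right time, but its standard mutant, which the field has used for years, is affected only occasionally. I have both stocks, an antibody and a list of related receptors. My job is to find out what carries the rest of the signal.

Before I start on those relatives, what tells me that the candidate is gone from this stock? If a little protein remains, it could do most of the work. Dropping the candidate and invoking redundancy both depend on the allele being null, so I need to settle that first, unless someone has already verified it in this tissue and stage.

I will begin with the lesion. If it damages transcription but spares the coding sequence, I should suspect a leak. A severe defect elsewhere would not reassure me, because tissues can need different amounts of protein.

Next I will blot the relevant tissue at the stage when the defect arises, with wild type and, if I can get one, a confirmed null to identify nonspecific bands. I must look up the epitope, since a C-terminal antibody would miss an N-terminal fragment. Total mRNA will not settle this, as it can even rise in mutants.

If any doubt remains, my effort goes into getting a true null. This is the step most likely to change the answer. I will delete the coding region or disrupt an essential exon common to all isoforms, then confirm that the protein is lost. Even a CRISPR frameshift can spare a shorter isoform.

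Then I will score four genotypes together: wild type, the old allele, the verified null and the ligand null. I want both the fraction affected and the severity. I will confirm the defect with an independent marker and exclude background effects by rescue, a second null or a deficiency.

If the two nulls match, there is no missing signal to explain. That would support a shared pathway without proving binding or excluding a co-receptor. If the receptor null is still milder, I will test the relatives and use that null for the doubles. Enhancement of a leaky allele could come from either the same pathway or a parallel one.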